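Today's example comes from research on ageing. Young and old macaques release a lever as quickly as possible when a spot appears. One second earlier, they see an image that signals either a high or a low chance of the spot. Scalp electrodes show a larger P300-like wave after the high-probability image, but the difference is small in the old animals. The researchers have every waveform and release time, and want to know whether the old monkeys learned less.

Consider a monkey who knows the images perfectly but seldom bothers to get ready. If the wave accompanies getting ready, his average will make him look ignorant.

So we make two comparisons, using correct trials and a window that closes before the spot appears. First, within each animal, pair every low-probability trial with an unused high-probability trial whose release time is within 5 ms, taking the nearest in the session. Average the high-minus-low amplitudes, then repeat at 10 and 15 ms. Second, take only high-probability trials and subtract the amplitude in the slowest third from that in the fastest third.

If matching removes the effect, while fast minus slow recreates it, read the wave as use of the cue. You then need a separate choice test to ask what the old monkeys know. An effect that survives every tolerance supports sensitivity to the cue beyond speed.

The human evidence is limited and mixed, and monkeys may differ, so run both comparisons yourselves before saying anything about age.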